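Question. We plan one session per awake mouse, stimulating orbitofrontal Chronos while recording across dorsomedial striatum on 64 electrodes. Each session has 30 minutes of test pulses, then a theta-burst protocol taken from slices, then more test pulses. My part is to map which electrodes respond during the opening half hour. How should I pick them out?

Best answer. A protocol carried into a new preparation catches the eye, because its effect may not come with it. In this pathway, theta-burst and 5 Hz can leave awake responses unchanged, whereas minutes of 60 Hz depress them strongly. Findings differ among labs, so anyone studying the plasticity should validate their induction.

Your data, though, are complete before the first burst, and the mice have no earlier sessions. Whether theta-burst works cannot affect your map.

Use the ordinary method. For each baseline pulse, measure peak-to-peak amplitude over the following 100 ms and the preceding 100 ms. Keep the electrodes where the amplitude after the pulse is significantly larger.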